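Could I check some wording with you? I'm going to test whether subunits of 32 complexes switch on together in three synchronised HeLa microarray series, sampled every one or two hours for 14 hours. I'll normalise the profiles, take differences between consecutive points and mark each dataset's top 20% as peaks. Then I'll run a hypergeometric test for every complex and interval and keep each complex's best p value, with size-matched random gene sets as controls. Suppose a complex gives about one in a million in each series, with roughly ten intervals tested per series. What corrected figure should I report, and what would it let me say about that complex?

Keeping each complex's best p value is the step that sets the correction, because every interval you searched counts as a test. Ten intervals take one in a million to about one in 100,000, and searching 32 complexes makes that 320 tests per series, giving roughly 0.0003. Neighbouring differences share a time point, so the tests aren't independent, but Bonferroni remains valid under dependence. Even counting all 960 tests across the three series only brings you to about 0.001, so the selection comes nowhere near explaining this result.

I'd report the three series separately and write, "Subunits of this complex were enriched among transcripts showing the sharpest increases within a single sampling interval in each of three series (hypergeometric test, Bonferroni-adjusted p of about 0.0003 per series, 320 tests)." Substitute the exact test counts, and give the winning intervals, the number of subunits peaking and the random-set comparison. You could then say that the complex's transcripts rise together in synchronised HeLa cells, to within your one- or two-hour resolution.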